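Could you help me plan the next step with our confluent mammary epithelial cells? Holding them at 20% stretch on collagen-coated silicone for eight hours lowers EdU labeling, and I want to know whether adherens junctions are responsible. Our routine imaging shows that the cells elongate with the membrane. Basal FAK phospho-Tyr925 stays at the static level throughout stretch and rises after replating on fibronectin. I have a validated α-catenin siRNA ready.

Go straight to the knockdown. When stretch activates FAK at matrix adhesions, the resulting growth signal can hide junctional inhibition, and you need FAK blocked throughout. Your working stain shows no such activation, so you can omit the inhibitor.

Run static and stretched chambers with control or α-catenin siRNA in at least four independent experiments. Divide each stretched EdU-positive fraction by its static partner and compare the log ratios. Loss of inhibition after knockdown supports junction dependence. Findings on junctional load differ between labs, so confirm that the decrease persists with control siRNA.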